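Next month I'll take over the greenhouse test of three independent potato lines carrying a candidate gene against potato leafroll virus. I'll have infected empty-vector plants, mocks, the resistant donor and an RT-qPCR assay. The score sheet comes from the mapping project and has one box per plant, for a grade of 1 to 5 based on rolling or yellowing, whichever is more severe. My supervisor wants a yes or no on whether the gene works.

That single box catches my eye, because persistent rolling would hide any improvement in colour. A resistance transgene can reduce virus and one symptom while sparing another, so I should check for that in potato. I'll give rolling and yellowing a column each in this first infection, test both against the empty-vector plants, and measure viral load. If they track each other, I can return to one box. If they part, I'll keep both. Less virus plus one milder symptom in independent lines will get a yes, even without the donor's healthy appearance.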